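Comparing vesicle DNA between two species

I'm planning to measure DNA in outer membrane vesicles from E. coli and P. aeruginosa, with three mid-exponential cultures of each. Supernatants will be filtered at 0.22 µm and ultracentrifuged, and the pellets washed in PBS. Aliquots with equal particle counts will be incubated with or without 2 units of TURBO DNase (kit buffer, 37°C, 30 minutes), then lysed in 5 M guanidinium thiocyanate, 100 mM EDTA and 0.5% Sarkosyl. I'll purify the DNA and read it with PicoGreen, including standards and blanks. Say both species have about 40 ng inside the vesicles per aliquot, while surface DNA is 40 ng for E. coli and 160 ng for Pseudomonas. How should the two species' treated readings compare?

The untreated aliquots contain about 80 ng of DNA for E. coli and 200 ng for Pseudomonas, so the comparison depends on whether digestion clears a fourfold difference in surface load. One unit of DNase nominally degrades about 1 µg in 10 minutes, giving 2 units a rough capacity of 6 µg over 30 minutes. That is nearly 40 times the larger surface load. Even a tenfold loss of activity would leave spare capacity, and TURBO DNase tolerates salt carried over in PBS relatively well.

Access is a separate concern, because DNA bound to the membrane or trapped between pelleted vesicles might escape digestion and be counted as internal. If 5% survived in both species, the readings would be 42 and 48 ng, and at 10% they would be 44 and 56 ng. A 1.5-fold difference would require about 20% survival. Most surface DNA on well-resuspended vesicles should be accessible, and short protected stubs are recovered and detected poorly once the DNA between them is cut. A small Pseudomonas excess is plausible, but nothing given suggests substantial shielding.

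The opposite error would arise if the enzyme attacked internal DNA on lysis, since it has enough capacity to destroy 40 ng quickly. However, 5 M guanidinium denatures it as the vesicles open, and 100 mM EDTA greatly exceeds the millimolar magnesium and calcium it needs. With prompt mixing, there is little opportunity for loss.

The treated readings should therefore be about equal, at roughly 40 ng per aliquot before purification losses, assuming similar recovery. Even in a 2 mL assay, that is about 20 ng/mL, comfortably within PicoGreen's range. DNase should remove about 50% of the E. coli signal and 80% of the Pseudomonas signal, reflecting different surface loads around the same amount of internal DNA.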